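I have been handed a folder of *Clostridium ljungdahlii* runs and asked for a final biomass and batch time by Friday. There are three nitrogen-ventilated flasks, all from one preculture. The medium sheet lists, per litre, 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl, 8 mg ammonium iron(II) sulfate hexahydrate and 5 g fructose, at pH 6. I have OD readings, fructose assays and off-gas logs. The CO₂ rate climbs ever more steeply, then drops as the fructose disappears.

Most people would average the final ODs and take the time of sugar exhaustion as the batch time. Before I do that, I should think about when those numbers mislead.

They mislead when yeast extract and tryptone are the only sources of trace metals. In plain YTF this organism runs short of iron, then works through its remaining fructose at a nearly constant rate while making little biomass. The batch takes about twice as long and ends much thinner. Replicates still agree, the sugar still disappears, and acidification tends to get the blame. A flat rate with sugar left over would send me to compare flasks with and without added iron.

This sheet, however, lists 8 mg/L ammonium iron(II) sulfate hexahydrate. At 392 g/mol, that is about 20 µM iron, the appropriate supplement for 5 g/L fructose. The off-gas agrees, since the rate keeps climbing until the sugar is spent. These batches ended through carbon exhaustion, so I have no reason to titrate anything and can do the ordinary analysis.

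1. I will subtract the medium blank from each OD reading and multiply by its dilution factor, using readings within the photometer's linear range.
2. For each flask, I will measure the time from inoculation to the sharp fall in CO₂ rate, and note the fructose samples on either side of it.
3. I will take the OD at that point as final biomass. I will convert it to dry weight only if we have a calibration for this strain and instrument.
4. I will calculate the mean and standard deviation of both quantities, stating that the three flasks shared a preculture.
5. I will report them with the starting OD, full recipe and gassing conditions.

The folder has what I need, so the figures can go out on Friday without further cultures.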